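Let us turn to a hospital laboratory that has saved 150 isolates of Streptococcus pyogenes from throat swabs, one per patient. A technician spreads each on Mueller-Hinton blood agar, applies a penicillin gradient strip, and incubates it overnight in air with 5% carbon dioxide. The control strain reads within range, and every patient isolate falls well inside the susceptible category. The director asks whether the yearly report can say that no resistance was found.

Some of you will hesitate on hearing penicillin and strips together. Remember where that hesitation belongs. In fastidious anaerobes, and in Capnocytophaga grown anaerobically, strips tend to give lower inhibitory concentrations than agar dilution does. They may miss something like half of the resistance, although that size is uncertain. For those organisms, you retest the apparently susceptible isolates by agar dilution before reassuring anyone.

Now look at what is on our plates. It is a streptococcus that grows readily overnight in the presence of oxygen. The concern about anaerobic testing gives us no grounds for assuming a bias here, and uniform penicillin susceptibility is just what we expect of this species.

So we read the strips against the current breakpoint and report that none of 150 isolates was resistant. To express sampling uncertainty when the count is zero, divide three by the sample size. That gives an approximate upper 95% confidence limit of 2%. The director can have that sentence in the report, and the technician has no further plates to pour.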